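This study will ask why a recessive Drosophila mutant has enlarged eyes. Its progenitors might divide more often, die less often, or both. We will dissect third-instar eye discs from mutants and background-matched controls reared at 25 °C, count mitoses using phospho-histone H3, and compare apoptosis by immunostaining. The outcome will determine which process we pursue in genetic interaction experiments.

Apoptosis images arise from both the death present and the antibody's ability to detect it. Cleaved Caspase-3 staining can miss baseline death while displaying induced death clearly. Both genotypes could therefore look blank, leading us to credit proliferation by default. Reduced death is a serious candidate, since knocking down reaper, hid and grim in progenitors makes eyes larger and more variable.

Our priority is to establish a baseline from which a decrease could be seen. Cleaved Dcp-1 can show a band just anterior to the furrow that Caspase-3 misses. The advantage has not been quantified, and laboratories differ, with some detecting almost no Dcp-1 in normal discs.

1. We will first stain sibling controls with Cell Signaling anti-cleaved Dcp-1 (Asp216) at 1:200 or anti-cleaved Caspase-3 (D175) at 1:500. Both are raised in rabbit and require separate discs. Each stain will include an induced-death control.
2. We will acquire confocal stacks at fixed settings, make maximum projections and outline the region anterior to the furrow. Our measure will be its Dcp-1-positive area divided by its total area.
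3. We will apply one threshold throughout, checking that it captures visible signal and that the fraction rises when death is induced in that region.
4. We will compare optix-GAL4-driven reaper/hid/grim RNAi with the driver alone. Signal dependent on these genes should fall almost to zero.
5. Once the signal is validated, we will compare mutants with controls and count mitoses per unit area in the same region.

A lower Dcp-1 fraction will support reduced death, and more mitoses will support increased proliferation. Both may occur. If controls are blank with both antibodies despite successful positive controls, we will record that these markers detected little apoptosis and try TUNEL before choosing between the explanations.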